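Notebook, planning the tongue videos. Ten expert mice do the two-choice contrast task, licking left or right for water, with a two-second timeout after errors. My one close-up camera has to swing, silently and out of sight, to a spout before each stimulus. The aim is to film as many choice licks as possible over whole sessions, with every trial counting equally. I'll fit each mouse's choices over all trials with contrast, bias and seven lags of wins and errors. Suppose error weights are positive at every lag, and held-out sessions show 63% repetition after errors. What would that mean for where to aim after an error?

Positive weights at all seven lags would make me doubt that errors themselves cause repetition. A side preference that wanders over tens of trials would give the same pattern, because my single bias term can't follow it and the history terms would absorb it. That would matter for a claim about learning from mistakes. The camera only needs a forecast, though, and a mouse that just licked left because it currently favours left is still likely to lick left again. The 63% comes from held-out sessions, so it stands under either explanation.

The repeats could also be concentrated late in sessions, when the water has sated the mice and they settle on one spout. But I want whole sessions with every trial counting equally, so those licks belong in the total. Trimming them would tune the rule for footage I'm not trying to collect. Likewise, the timeout may frustrate the mice or let their memory of the last choice fade, but the same two seconds will apply during filming, so its effect is already in the number.

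Could aiming change the behaviour I'm predicting? A camera the mice could hear or see might become a cue or something to avoid. Mine moves silently and out of sight, and has no bearing on which spout pays, so they have nothing to learn from it. The fitted contrast term is no help either while the stimulus is still undrawn. If the rig could pass the upcoming side to the camera, expert accuracy would probably beat history, but that would be a different setup from forecasting on past choices.

After an error, then, I'll aim at the spout the mouse just licked. I expect to catch about 63% of those choice licks, against 37% by swinging to the other side, with some spread among the ten animals. I'm confident in that as a filming rule, and I don't need to know why they repeat to use it.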